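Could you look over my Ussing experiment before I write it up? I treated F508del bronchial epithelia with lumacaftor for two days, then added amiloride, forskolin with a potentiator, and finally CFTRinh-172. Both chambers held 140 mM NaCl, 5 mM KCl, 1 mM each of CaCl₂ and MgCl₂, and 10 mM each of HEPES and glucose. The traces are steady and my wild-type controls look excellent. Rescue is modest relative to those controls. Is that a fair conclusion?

Your bath contains no phosphate. That can leave lumacaftor-rescued current at roughly a quarter to a half of its value with phosphate. Wild-type current is spared, so your controls look fine while rescue is probably understated.

Repeat all groups with 1.24 mM K₂HPO₄ and 2.4 mM KH₂PO₄ replacing 4.9 mM KCl on both sides, at pH 7.4. Retain apical sodium, without which phosphate cannot help. Then recalculate 100 × I(corrected)/I(wild-type) from the inhibitor-sensitive currents. Because the evidence is limited, include matched phosphate-free inserts, and do not simply rescale your existing numbers.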